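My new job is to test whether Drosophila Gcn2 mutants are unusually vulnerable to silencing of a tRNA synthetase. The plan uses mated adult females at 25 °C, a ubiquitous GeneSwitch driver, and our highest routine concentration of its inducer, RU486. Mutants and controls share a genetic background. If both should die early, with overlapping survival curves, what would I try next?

I'd have compared tolerance at just one severity, the harshest on offer, of an injury that can kill any animal. Defences probably help only while enough of the damaged process remains to work with. When too little is left, the protected and unprotected fail together.

In my flies, RU486 sets the severity and Gcn2 is the supposed protection. The error would run towards no difference, and I might drop a gene that matters during milder shortages. I can't be sure that flies behave so, but nematodes do: gcn-2 worms look like wild type on arginyl-tRNA synthetase RNAi induced with 1 mM IPTG, and die sooner than wild type at 0.25 mM. Those figures tell me nothing about RU486 doses.

Since pushing an essential gene's knockdown to the limit can erase a real difference, my next move would be weaker induction. I'd try control flies on a half, a quarter and a tenth of the RU486, looking for a clear but modest loss of lifespan. Then I'd test both genotypes at two such doses, alongside flies given the same inducer without the hairpin, and confirm similar knockdown by qRT-PCR before comparing their proportional losses.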